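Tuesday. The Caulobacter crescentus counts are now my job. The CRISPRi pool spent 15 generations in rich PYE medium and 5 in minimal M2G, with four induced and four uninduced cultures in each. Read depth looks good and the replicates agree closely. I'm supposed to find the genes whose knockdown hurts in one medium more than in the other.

Agreement between replicates can't tell me whether fifteen generations give triple the log2 depletion of five. If escapers or count floors cap the decline, dividing by generations will manufacture M2G hits in every replicate. A linear covariate makes the same assumption.

I want a PYE-versus-M2G fold change scatterplot first. Unless its trend is straight with slope three, I'll correct the counts.

My baseline b will be each adequately covered guide's average uninduced counts per million in its medium. An induced value x then implies n = m + log2((x + 0.5)/b) doublings, with m equal to 15 or 5. I'll pass the eight induced columns together through normalizeBetweenArrays(N, method="cyclicloess"), put the resulting n* into b × 2^(n* − m), restore each sample's read total, and round.

Those counts join the original uninduced ones in DESeq2 under ~ medium * exposure. A fresh scatterplot decides the coding: induced generations for slope three, or an induction indicator for slope one, lest I correct twice.

Interactions should straddle zero at all depletion levels, with few ribosomal hits. The scores are relative and the method has little validation, so I'll retest the best candidates individually.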